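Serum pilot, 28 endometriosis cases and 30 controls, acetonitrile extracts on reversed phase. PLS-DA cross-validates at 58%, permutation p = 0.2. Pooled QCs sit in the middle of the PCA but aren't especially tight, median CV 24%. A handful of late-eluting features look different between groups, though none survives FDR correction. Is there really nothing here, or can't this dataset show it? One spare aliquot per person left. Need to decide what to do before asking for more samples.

This dataset can't tell you. It shows no convincing separation, but with about 29 per group you have 80% power only for differences of roughly 0.75 standard deviations, or about 1.2 after allowing for many tests. A 24% median CV blurs things further. Keep the spare aliquots frozen until you've rechecked the existing data.

My best lead is those late features. They're probably lipids or other hydrophobic metabolites, which acetonitrile extracts unevenly and a general reversed-phase method often measures poorly, though they could also be chance.

- Plot the candidates and QCs against injection order. Correct any drift using the QCs, remove background and features above 30% CV, and repeat the analysis once. If group tracks run order, only a randomised rerun will settle it.
- Inspect the candidates' integration, blanks and MS/MS. Several distinct lipids from one class moving together are more encouraging than several adducts of one compound.
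- Compare their QC spread with their spread across people. If the QC standard deviation exceeds about half the sample one, better measurement should help. If it's much smaller, you mainly need more people.
- Check fasting, BMI, hormonal treatment, cycle phase, storage time and collection setting. Cases sampled before surgery and controls sampled in clinic can differ in lipids for unrelated reasons.

If measurement is limiting and you used plain acetonitrile, try bringing the serum to 1% formic acid first. This can raise signal and tighten CVs, the latter mainly in positive mode, possibly by freeing protein-bound metabolites. Mix 50 µL serum with 5.6 µL of 10% aqueous formic acid, hold on ice for a short, fixed time, then add 220 µL cold acetonitrile. Gains aren't assured and some amino acids lose signal, so compare five extractions of commercial serum each way. If signal and CVs improve and your candidates are preserved, re-extract all 58 with matching blanks and QCs. Analyse them separately from the first run, as the top features may change.

If the candidates hold up as lipids, give proper lipidomics first call on the spares. Extract 20 µL serum with 180 µL cold isopropanol containing labelled lipid class standards, and run a lipid gradient in randomised order with a QC every six to eight samples. Rehearse on commercial serum until the median CV is below about 15%, specify your main comparisons beforehand, and refreeze the remainder in small portions. Because these are the same people, agreement would confirm the measurement but still need independent validation.

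If they fall apart and the prep can't be improved, save the aliquots and report no large differences among the metabolites covered. Base any sample request on the smallest worthwhile effect, since pilot hits overstate it. Detecting half a standard deviation takes about 64 per group for one prespecified marker, and roughly 150 to 200 for an untargeted screen.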